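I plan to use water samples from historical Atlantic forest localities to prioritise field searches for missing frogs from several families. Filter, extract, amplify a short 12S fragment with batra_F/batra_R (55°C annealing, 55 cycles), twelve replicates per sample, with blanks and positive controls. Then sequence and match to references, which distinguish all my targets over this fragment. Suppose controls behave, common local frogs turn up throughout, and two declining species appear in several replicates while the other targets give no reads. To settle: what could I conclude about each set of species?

Your detections and non-detections carry different weight, so I would consider them separately. With 55 cycles, trace contamination can amplify, but it would have to recur for those two species while sparing the blanks. That is unlikely, provided their DNA is not in your positive controls. Your references also distinguish the targets over this fragment.

For the silent species, primer mismatch is worth considering, since success with common frogs does not prove equal amplification in every family. However, these primers bind conserved regions and were designed for broad amphibian coverage, and 55°C annealing should tolerate modest mismatches. Complete failure would probably need several mismatches or one near a 3′ end. That could affect an individual species, but it is an unlikely explanation across several families. You can check wherever your references span the primer sites.

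The larger limitation is whether a rare frog's DNA reaches the filter at all. Few animals, seasonal breeding or a largely terrestrial life can leave none in a sample, and twelve PCR replicates cannot recover DNA that was never collected.

You could conclude that the two declining species were very probably present recently at or upstream of the sampled sites, and put those sites first for field searches. Report the others as not detected, which does not establish absence or extinction. Keep their localities on the list, especially for species with little contact with water, and resample in the breeding season. The plan is sound for setting those priorities.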